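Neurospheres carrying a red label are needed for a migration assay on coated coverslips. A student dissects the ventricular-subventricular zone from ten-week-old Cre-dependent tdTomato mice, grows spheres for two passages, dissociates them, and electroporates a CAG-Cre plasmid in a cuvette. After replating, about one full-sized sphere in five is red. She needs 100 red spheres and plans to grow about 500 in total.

**When does electroporation miss sphere-forming cells?**
It misses them when plasmid is delivered from the adult lateral ventricle, where it mostly labels the ependymal layer. Labeling that lineage in vivo calls for tamoxifen-induced GFAP-CreERT2.

**Does that concern apply here?**
No. She electroporated dissociated sphere cells, so the cells she wants were directly exposed to the plasmid.

**How should she proceed?**
She should scale up as planned. Her labeled fraction comes from full-sized spheres, so she needs about 100 / 0.2 = 500 in total, plus a margin for ordinary variation.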